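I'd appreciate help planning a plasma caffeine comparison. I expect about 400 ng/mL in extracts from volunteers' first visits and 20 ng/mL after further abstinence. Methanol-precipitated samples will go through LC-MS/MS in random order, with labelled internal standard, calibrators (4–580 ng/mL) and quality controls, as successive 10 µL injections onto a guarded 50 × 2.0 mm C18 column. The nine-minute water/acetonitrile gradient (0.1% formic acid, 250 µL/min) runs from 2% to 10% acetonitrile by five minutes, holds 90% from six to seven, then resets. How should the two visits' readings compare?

It helps to follow a caffeine molecule through your run. It is stable in methanolic extract, so hours in a capped autosampler vial should leave it unchanged, and any evaporation concentrates the labelled standard equally.

On injection it meets a mostly aqueous mobile phase and sticks to the C18. If it arrives in methanol-rich supernatant, it may initially travel too far, since 10 µL is roughly a tenth of your column's liquid volume. That could broaden the peak, but the standard experiences much the same thing, and 20 ng/mL supplies about 200 pg, normally ample for detection. If you see fronting, dilute with water or redissolve in starting mobile phase.

The molecule then moves as the acetonitrile rises, eluting late in the shallow gradient or on the climb to 90%. Could it linger and appear in the next sample? Caffeine is small, water-soluble and essentially uncharged here, with little affinity for tubing or seals. The minute at 90% provides roughly two column volumes of solvent in which it is barely retained. The injector depends on its own wash, but carryover of roughly 0.1% or less is a reasonable expectation. After a 400 ng/mL sample, that adds 0.4 ng/mL, or 2% of your low reading. Even a 20% inflation would require 1% carryover, and doubling it would take 5%. A blank after the top calibrator will confirm that you are well below this.

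You should therefore see first-visit readings near 400 ng/mL and later readings near 20 ng/mL, a roughly twentyfold difference or 95% fall, provided your concentration estimates hold. Both sit within your calibration range, and random injection order is fine. Use a weighted calibration fit for accuracy at the low end, and dilute and rerun any first-visit samples above 580 ng/mL.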